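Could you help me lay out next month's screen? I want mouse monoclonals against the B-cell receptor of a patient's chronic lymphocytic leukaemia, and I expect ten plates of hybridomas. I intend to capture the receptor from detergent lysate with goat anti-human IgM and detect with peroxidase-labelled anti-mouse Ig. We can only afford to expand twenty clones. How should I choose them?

Most people would buy adsorbed reagents and take the twenty darkest wells. That could fill your flasks with false hits, because IgM-secreting clones score positive across the board in this assay, even when the capture serum has been adsorbed on mouse Ig.

Before the fusion is ready, run irrelevant mouse IgM and IgG through the whole sandwich at supernatant-like concentrations, with and without lysate. The IgM is essential, as an IgG control alone would miss the problem.

If it gives a signal, split each supernatant between your present assay and one developed with protein G-HRP. Coat the second plate with F(ab')2 anti-human IgM, since protein G would bind a whole goat IgG coat. Every IgM clone will go blank there, including any that really binds the receptor.

Your original plate still matters because it covers mouse subclasses better. Isotype hits from either plate, as one seen only with anti-mouse Ig could be a useful IgG. Then repeat them without lysate, and give your twenty places to lysate-dependent IgG clones for specificity testing.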